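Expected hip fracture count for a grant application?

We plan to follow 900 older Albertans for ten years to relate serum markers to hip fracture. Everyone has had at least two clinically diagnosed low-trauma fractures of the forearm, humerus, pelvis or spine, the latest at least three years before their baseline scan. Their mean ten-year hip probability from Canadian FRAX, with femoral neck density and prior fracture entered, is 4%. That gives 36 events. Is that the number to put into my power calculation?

Best answer: People with several old fractures break their hips more often than Canadian FRAX predicts, because its yes-or-no history input cannot distinguish one fracture from many. Including bone density does not close the gap.

Your whole cohort has at least two qualifying fractures, meaning distinct, clinical, low-trauma ones outside the skull, neck, hands, ankles and feet. Multiply each hip probability by 1.7 and add them up. That gives 900 × 0.04 × 1.7, or about 61 people with a hip fracture, before allowing for dropout. Base your power calculation on that.

For a major osteoporotic fracture endpoint, multiply that probability by 1.3, once per person. Should you later recruit people with just one fracture, a clinical vertebral fracture takes 1.3 for the major endpoint only, while a hip or other fracture takes no correction.

Treat 1.7 as rough. It has only internal validation, largely in women, and may overshoot for people with exactly two fractures. Show reviewers the power at 36 events as well, so they can see how much depends on it.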